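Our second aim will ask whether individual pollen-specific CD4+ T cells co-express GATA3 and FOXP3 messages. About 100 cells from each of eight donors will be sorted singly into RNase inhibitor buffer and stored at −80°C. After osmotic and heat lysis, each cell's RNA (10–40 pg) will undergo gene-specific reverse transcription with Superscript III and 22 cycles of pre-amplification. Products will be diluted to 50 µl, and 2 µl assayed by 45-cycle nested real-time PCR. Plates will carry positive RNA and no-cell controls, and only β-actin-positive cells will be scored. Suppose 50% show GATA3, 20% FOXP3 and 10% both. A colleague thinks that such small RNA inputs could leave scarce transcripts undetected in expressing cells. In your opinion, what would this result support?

A wrong conclusion with clean controls would have to arise inside the cell-containing wells. The first candidate is the colleague's concern, since abundant β-actin and positive control RNA can amplify even when a scarce message is missed. Dilution is not a bottleneck: 22 cycles ideally give about four million copies per cDNA, leaving over 100,000 in the 2 µl assayed, with ample margin for imperfect efficiency. Any loss occurs earlier, during lysis and reverse transcription. Gene-specific priming and nested PCR can detect a few molecules, so cells with tens of copies should usually register, although those with very few may not. Such losses would lower the frequencies, but could not create double-positive cells.

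Undermining co-expression would instead require false positives, in about 80 of 800 cells. Doublets from a properly gated single-cell sort should be far too rare. Genomic DNA is also invisible to no-cell controls, and this assay is sensitive enough to detect it. However, efficient genomic amplification would make most cells positive for both genes, unlike the pattern proposed. Ordinary intron-spanning assays, checked on a few cells without reverse transcriptase, would exclude a sporadic contribution.

The result would therefore support the conclusion that some pollen-specific CD4+ T cells contain both messages, with about 10% detectably doing so, including half of the FOXP3-positive cells. That figure is best treated as a lower estimate, and a negative cell described as having no detectable transcript. A dilution series of quantified transcripts would define the detection limit. Since 50% multiplied by 20% is 10%, the overlap matches independence, giving no evidence of either preferential co-expression or mutual exclusion. It would not by itself establish co-expression of the proteins or a stable hybrid regulatory lineage, particularly as activated human T cells can transiently express FOXP3.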